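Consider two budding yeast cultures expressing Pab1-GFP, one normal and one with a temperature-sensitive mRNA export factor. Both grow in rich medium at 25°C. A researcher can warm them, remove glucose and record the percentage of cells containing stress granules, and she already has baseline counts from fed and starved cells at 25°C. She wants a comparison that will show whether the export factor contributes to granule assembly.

Define induction as the starved percentage minus the fed percentage, and suppose both strains have induction B at 25°C. In a simple model, heating leaves a fraction h of the response in any cell, while disabling the factor leaves a fraction m.

Shifted wild type then gives B × h, and the shifted mutant gives B × h × m. Comparing the mutant with its own baseline confuses h with m. Comparing the shifted strains gives a gap of B × h × (1 − m), which disappears as h approaches zero.

We therefore need h near one, and the conventional hour at 37°C can lower it. Instead, resuspend cells in prewarmed 37°C glucose medium for about 10 minutes, starve them warm for 10 and image at once. Little is known about how fast h falls, so measure it in wild type after 0, 10, 20, 30 and 60 minutes.

When h is low, apply less heat. Prolonging starvation can shrink B as granules resolve. When m is near one, the factor may still be working, so try an hour at 33°C and check its activity independently.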